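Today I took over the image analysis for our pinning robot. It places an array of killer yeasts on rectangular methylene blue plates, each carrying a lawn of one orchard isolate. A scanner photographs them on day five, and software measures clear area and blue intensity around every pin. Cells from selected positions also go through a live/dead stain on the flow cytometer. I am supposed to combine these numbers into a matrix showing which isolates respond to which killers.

A living cell that has changed shape still counts as alive on any instrument. My clear area, blue intensity and live fraction could therefore all look normal in a lawn that later builds a raised white halo of elongated cells. The software might even treat that ring as thick background growth.

I need to change the run before writing the classifier. I will add matched toxin-cured strains to the array and keep scanning after day five. A known halo-forming pair should set the last scan. Without one, I will try every two days for two weeks, although that schedule is untested.

White rings get their own score, but the scanner cannot resolve cells. Before calling any position negative, I will use a counting chamber and one fixed shape rule to get elongated-to-normal ratios beside the killer, beside its cured partner and far from both.

The matrix will have separate layers for inhibition, death and shape. Starvation also elongates cells, so I will credit the toxin only where the cured partner has no halo.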